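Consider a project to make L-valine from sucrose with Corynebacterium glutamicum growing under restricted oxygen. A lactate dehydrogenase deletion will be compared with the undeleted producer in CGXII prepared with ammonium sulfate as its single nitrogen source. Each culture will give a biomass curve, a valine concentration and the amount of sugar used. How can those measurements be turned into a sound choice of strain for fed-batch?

This medium lacks the urea found in standard CGXII. In oxygen-limited cells making 3-amino-4-hydroxybenzoate from glucose, a Δldh strain grows poorly without urea, still outproduces its parent, and grows better with urea. Valine on sucrose needs its own check, which follows from how the numbers arise.

Titre is P = q × A, where A is the area under the biomass curve and q is average production per unit biomass per hour. A smaller A can be outweighed by a larger q, so growth alone cannot rank producers. Nor can product per biomass, which doubles if biomass halves and titre stays unchanged.

Both A and q can depend on medium as well as strain. Separating those influences requires four replicated conditions: each strain with and without urea. Compare doses, match agitation, aeration and volume, and measure both biomass and titre, since raising A need not preserve q.

If urea improves growth without lowering titre, give it to both strains in fed-batch. Otherwise, retain any slow grower with good titre. Choose on fed-batch titre and valine per sugar consumed, in the same medium.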